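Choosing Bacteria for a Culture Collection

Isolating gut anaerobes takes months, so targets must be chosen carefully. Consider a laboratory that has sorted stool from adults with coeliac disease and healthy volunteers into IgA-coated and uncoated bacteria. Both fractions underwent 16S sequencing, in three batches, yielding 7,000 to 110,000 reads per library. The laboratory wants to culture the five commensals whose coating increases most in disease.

A sound shortlist begins with the original read totals. For each donor, calculate rel_depth = log2(IgA+ reads / IgA− reads), and plot it by diagnosis and batch. This imbalance can influence coating scores even after equal rarefaction, possibly because subsampling cannot restore rare variants lost while denoising the shallower library. A simple ranking could therefore send the wrong organisms into culture. The effect's size and direction are not established, so measure it in each dataset.

Rarefy, remove sparse taxa within batches, and compute index = −(log pos − log neg) / (log pos + log neg), where pos and neg are proportions in the two fractions plus a pseudocount. Test rel_depth and batch by PERMANOVA on Euclidean distances between index profiles. Then fit each taxon, controlling the false discovery rate:

index ~ diagnosis + rel_depth + batch + age + sex

Rank candidates by their adjusted effects, keeping those that survive bootstrapping and agree across batches. Show unadjusted effects alongside. If patients and volunteers barely overlap in rel_depth, regression cannot separate disease from depth, and resequencing should precede culturing.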